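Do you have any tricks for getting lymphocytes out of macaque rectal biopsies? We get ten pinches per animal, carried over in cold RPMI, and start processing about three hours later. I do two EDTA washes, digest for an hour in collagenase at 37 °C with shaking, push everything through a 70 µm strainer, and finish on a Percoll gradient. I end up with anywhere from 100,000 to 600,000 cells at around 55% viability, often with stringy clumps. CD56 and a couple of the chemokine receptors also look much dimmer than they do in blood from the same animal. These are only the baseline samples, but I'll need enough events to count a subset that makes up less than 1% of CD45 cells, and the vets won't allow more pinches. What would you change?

I suspect the digestion most, since proteases in collagenase can strip CD56 and chemokine receptors. Digest some PBMCs alongside untreated ones to confirm.

1. Use purified, low-protease collagenase for two 20 to 30 minute rounds, moving released cells into cold medium after each.
2. Add DNase I at 50 to 100 µg/mL, because the strings are DNA. Rinse out EDTA first, as it inhibits both enzymes.
3. Skip Percoll, which loses many cells, and gate on live CD45 cells.
4. Shorten or drop the EDTA washes, or keep them for their intraepithelial lymphocytes.
5. Transport with 10% serum and start sooner.

If staining stays dim, try other clones or an overnight rest. For macaque NK cells, use NKG2A instead of CD56. Acquire everything, since 100 events at 0.5% requires 20,000 live CD45 cells. Settle the method now and repeat baselines if possible.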